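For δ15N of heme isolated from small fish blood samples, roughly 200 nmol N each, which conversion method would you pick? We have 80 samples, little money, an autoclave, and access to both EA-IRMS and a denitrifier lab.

I'd use alkaline persulfate oxidation followed by the denitrifier. Your 200 nmol is only 2.8 µg N, well below the 20 µg or more that routine EA-IRMS usually needs, whereas the denitrifier takes just 10 to 20 nmol and the digestion is cheap.

Put about 50 nmol N into a combusted glass tube with a PTFE-lined cap, saving the rest for repeats, and dry off all solvent, since it consumes oxidant. As a starting point, add 0.5 mL of fresh 0.05 M potassium persulfate in 0.5 M NaOH, make sure the heme dissolves, and autoclave tightly capped at 121 °C for an hour. Keep the NaOH that strong, because persulfate consumes base and too little probably leaves porphyrins incompletely oxidized. Recrystallize the persulfate two or three times to lower its blank. Measure nitrate in a small aliquot, and ask the denitrifier lab what pH and concentration they want.

Complete conversion isn't established for heme, so before using any fish samples, measure commercial hemin by EA-IRMS and digest the same material at sample size. Aim for at least 90 to 95% recovery, agreement within about 0.3‰, and a blank below 5%. If recovery is low, check the reagent's alkalinity, then try more reagent, then about six hours of UV bleaching beforehand. Carry three blanks and three hemin standards in each batch of 20, and duplicate every fifth to tenth sample.

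Watch for nitrogen left over from isolation, especially globin, acetonitrile, pyridine or ammonium buffers. Hemoglobin has roughly 50 times more nitrogen in its protein than in its heme, so slight carryover matters. Nitrate above four moles per mole of heme, estimated by absorbance, is a useful warning.

A nano-EA setup is the best alternative if your facility already runs one, or if digestion stays incomplete, though it could use most of each sample. Ordinary EA makes sense only if you can pool around ten fish and give up individual values. Get a denitrifier quote for about 120 analyses including controls, as that will be your main expense.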